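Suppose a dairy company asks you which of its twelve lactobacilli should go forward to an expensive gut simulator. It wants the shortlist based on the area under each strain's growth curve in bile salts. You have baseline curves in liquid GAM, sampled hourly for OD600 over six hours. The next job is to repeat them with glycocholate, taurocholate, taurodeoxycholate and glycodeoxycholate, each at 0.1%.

Your shortlist depends on complete curves, and one treatment may not give them. With 0.1% glycodeoxycholate, GAM cultures can stiffen until sampling fails, making the calculated areas meaningless. So give every strain 0.05% glycodeoxycholate, which allows six hours of sampling. Should you halve taurodeoxycholate too, since it has the same core? No, it works at 0.1%, as do both cholates.

We have little evidence on how general this is. Pilot all conditions for six hours, including cell-free tubes, and check flow hourly. Then rank strains within each treatment, using only cultures that stayed liquid.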